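In serum-free DMEM, a medium chosen for human cells, most vaginal isolates of Candida yeast barely form the filaments that damage tissue. They look harmless, while the unusually filamentous reference strain reassures everyone that the assay works.

I also read that lung cells made from stem cells lose identity markers when given the support cells that donor lung cells need, so matched cultures understate their resemblance. In both cases, identical treatment suits some candidates better than others.

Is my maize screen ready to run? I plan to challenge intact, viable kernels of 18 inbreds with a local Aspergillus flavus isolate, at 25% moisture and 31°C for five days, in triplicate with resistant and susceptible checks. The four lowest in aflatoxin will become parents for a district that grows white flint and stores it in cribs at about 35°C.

I too have unlike living things under one customary setting, which rewards whichever happens to work best there. Temperature is my medium, and my checks, like the reference yeast, could behave perfectly without exposing the problem. I might cross parents whose protection fails in the crib. The lung cells can each be given their preferred conditions, but my lines must all face the farmers' heat.

So it isn't ready. Resistance seen at 31°C can vanish at 35°C, where the fungus still makes abundant toxin, probably because heat weakens the kernel's defences. How often this happens is unknown. I'll retest the finalists and checks at both temperatures concurrently, with three replicates in each of two runs, and favour the lines whose worst mean toxin level is lowest.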